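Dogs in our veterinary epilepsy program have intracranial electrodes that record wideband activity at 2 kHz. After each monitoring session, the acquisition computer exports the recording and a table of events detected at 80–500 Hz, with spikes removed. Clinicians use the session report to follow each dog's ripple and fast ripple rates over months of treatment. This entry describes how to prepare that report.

1. **Load one unfiltered second around every event.** Brief gamma bursts have wide spectra, so they trip the detector and pass spike removal. Once filtered, they resemble ripples.
2. **Take the Stockwell power spectrum at the filtered Hilbert envelope's maximum.** Its Gaussian window, with standard deviation 1/f seconds, suits short bursts.
3. **Search 60–500 Hz, treating any 60 Hz interference beforehand.** Starting at 80 Hz would undo step 1. These two steps matter most.
4. **Review peaks above 500 Hz.** They often indicate sharp artifacts.
5. **Test separation across the envelope's half-maximum width.** With peak power P, minimum T between 40 Hz and the peak, and nearest lower-frequency maximum L below T, require T < 0.8P and P > 0.5L. This excludes shoulders of slower rhythms. Calibrate visually, because these limits are unproven in dogs.
6. **Report three rates per channel, dividing at 80 and 250 Hz.** Gamma may matter clinically, but would inflate the ripple rate. Its share can be around a fifth and varies, so measure it for each dog.
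7. **Plot the frequencies.** A wall at 60 Hz means the search floors should be lowered, if line noise allows.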